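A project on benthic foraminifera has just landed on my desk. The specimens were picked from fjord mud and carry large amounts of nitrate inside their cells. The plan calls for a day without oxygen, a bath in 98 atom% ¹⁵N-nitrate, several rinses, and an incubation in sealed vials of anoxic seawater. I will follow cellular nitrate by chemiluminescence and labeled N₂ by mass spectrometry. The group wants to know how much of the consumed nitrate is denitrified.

These cells arrive full of fjord nitrate. A day of anoxia may not exhaust it, and rinsing cannot reach it, so the tracer will mix with an unknown amount of old stock. Chemiluminescence will register all the nitrate consumed, but my gas figure will cover only the ¹⁵N. With a half-labeled store, complete denitrification would look like 50%. Above all, then, I need the enrichment inside the cells.

1. I will set aside at least three replicate groups from each batch after the last rinse, just as the incubation begins. I will open the cells by repeated freezing and thawing and subtract the nitrate carried in adhering water.

2. I will split each extract and measure total nitrate in one portion. In the other, I will remove nitrite, reduce nitrate to nitrite with cadmium, turn that into N₂ with sulfamic acid, and quantify ¹⁵N by isotope ratio mass spectrometry.

3. The ratio of ¹⁵N-nitrate to total nitrate gives me f for that batch.

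4. The gas yield is the increase in (excess ²⁹N₂ + 2 × excess ³⁰N₂) divided by (f × decrease in total stored nitrate). Gains in excess ¹⁵N in ammonium and nitrite get the same denominator, and the uncertainty in f carries into each yield.

5. I will add all three yields before assigning anything to leakage or assimilation. Associated bacteria could contribute products, so I must measure each directly.

This requires a steady f, so I will confirm that there is no outside nitrate to take up, or else remeasure f along the way. Products should rise as the store falls, and recovery should not significantly exceed 100%.

I will also freeze spare starting specimens. If both sets fail, I can report only a lower bound based on 98 atom%, alongside yields for plausible values of f. Labeling figures from diatoms rest on little evidence and cannot stand in for measurements on my foraminifera.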